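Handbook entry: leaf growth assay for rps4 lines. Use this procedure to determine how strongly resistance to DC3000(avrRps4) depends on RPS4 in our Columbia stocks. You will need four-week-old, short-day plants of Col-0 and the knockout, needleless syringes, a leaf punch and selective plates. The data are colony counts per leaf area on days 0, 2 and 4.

A quick run at 22°C can wrongly make RPS4 look dispensable, partly because Columbia's SNC1 compensates there.

1. Keep leaves at 24°C throughout growth and infection, because the knockout can then become fully susceptible while Col-0 still resists.
2. Include empty-vector bacteria to separate basal defense from protection, which is the drop in mean log10 count caused by avrRps4.
3. Subtract knockout protection from Col-0 protection to isolate RPS4's contribution.
4. Retest any null slightly warmer, since redundancy may be conditional.
5. Check 22°C against 24°C in your own chamber, because other groups' results vary.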